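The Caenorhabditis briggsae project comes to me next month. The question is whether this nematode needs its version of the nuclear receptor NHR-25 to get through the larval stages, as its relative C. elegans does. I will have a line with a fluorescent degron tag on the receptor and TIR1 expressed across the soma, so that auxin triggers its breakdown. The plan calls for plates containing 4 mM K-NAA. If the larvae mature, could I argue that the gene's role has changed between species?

I could end up crediting evolution with an effect of my reagent. In C. elegans with soma-wide TIR1, NHR-25 depletion itself gives two answers: most larvae arrest on the auxin IAA at 4 mM, and none do on 4 mM K-NAA. I can't assume that C. briggsae shares this behavior, but if it does, my supposed species difference would be false. Nor can I just pick the stronger auxin, because in C. elegans that varies with the target.

So I'll run the two species side by side. Synchronized larvae of each will go onto 4 mM IAA, the equivalent ethanol solvent, 4 mM K-NAA and ordinary plates. Both TIR1-only parents get the full set, which also tells me whether C. briggsae tolerates these doses. I'll record arrest, stage and adult gonads for at least 100 animals per condition over four days, and repeat any mismatch on fresh plates.

Should C. briggsae mature on both auxins, I'll look for residual fluorescence at the same dose and stage after at least two hours. If it glows, I'll work on the depletion. If it is dark, I'll make a null allele before arguing for a changed role.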